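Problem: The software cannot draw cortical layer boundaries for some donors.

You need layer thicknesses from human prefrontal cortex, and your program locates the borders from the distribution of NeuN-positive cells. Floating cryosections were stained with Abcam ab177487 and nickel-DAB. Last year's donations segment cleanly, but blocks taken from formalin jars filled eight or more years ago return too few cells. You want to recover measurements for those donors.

**Likely cause.** This rabbit monoclonal can stop revealing neurons after about five years of fixation. Lowering the detection threshold will mostly add noise.

**Remedy.** Confirm that neurons are present with cresyl violet, allowing for its own fading. Then restain with mouse monoclonal ab104224, which can remain effective at twenty years. Performance in old tissue is the criterion, and clonality is no guide.

1. Heat tubes of 50-μm sections in boiling water for 20 minutes, using 10 mM citrate with 0.05% Tween 20, pH 6.0. Chill on ice.
2. Quench peroxidase, permeabilize (50% ethanol, one hour), and block (10% goat serum with 1% albumin, two hours).
3. Add primary at 1:5,000 for 18 hours at room temperature.
4. Allow one hour each for biotinylated anti-mouse IgG (1:200) and avidin-biotin complex.
5. Develop all sections equally in glucose oxidase-nickel-DAB, for about ten minutes, and segment again.

**Verification.** Results differ across laboratories, so test your oldest and newest blocks first. Compare thicknesses between fixation-matched groups, because residual fading may shift detected borders. Avoid normalizing to glial stains, since storage can lower Iba1 and raise GFAP.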